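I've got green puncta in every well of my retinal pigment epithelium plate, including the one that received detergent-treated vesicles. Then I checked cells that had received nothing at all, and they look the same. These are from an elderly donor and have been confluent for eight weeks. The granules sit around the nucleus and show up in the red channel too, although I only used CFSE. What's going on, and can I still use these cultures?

This is almost certainly lipofuscin. It accumulates in RPE lysosomes with age, persists in cells that aren't dividing, and fluoresces across the green and red channels. Perinuclear granules in untreated cells from an elderly donor fit very well. The cultures are probably fine, but this plate can't yet tell you whether uptake occurred or the detergent control worked.

To confirm, image live, untreated cells with 405, 488 and 561 nm excitation. The same granules should light up with each, whereas CFSE gives a narrow emission peak near 520 nm. If you only see the signal after fixation, suspect the fixative, particularly glutaraldehyde, and switch to fresh formaldehyde.

For the next plate, I'd use a far-red protein label such as CellTrace Far Red or Alexa Fluor 647 NHS ester, removing free dye by size exclusion. Lipofuscin is weaker there but not absent, so check untreated cells at your intended settings first. Keep the detergent control and add a dye-only preparation, both taken through the column. Imaging the same fields before and after adding vesicles also helps, because lipofuscin varies greatly between cells.

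You may be able to rescue the current plate by spectral unmixing, using untreated cells and labeled vesicles as references. Failing that, measure the green-to-red ratio of granules in untreated cells and look for puncta clearly above that range. Simply masking everything red will undercount uptake, since vesicles can end up in those same lysosomes.

For fixed cells, TrueBlack or 0.1% Sudan Black B in 70% ethanol will quench much of the lipofuscin. Try a spare well first, because quenchers can dim your label and Sudan Black adds far-red background. An anti-fluorescein antibody with a far-red secondary is another way to detect the existing CFSE.

If background still swamps the signal, work out the assay in ARPE-19 or iPSC-derived RPE, which have little lipofuscin, and save the donor cells for the key comparison.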